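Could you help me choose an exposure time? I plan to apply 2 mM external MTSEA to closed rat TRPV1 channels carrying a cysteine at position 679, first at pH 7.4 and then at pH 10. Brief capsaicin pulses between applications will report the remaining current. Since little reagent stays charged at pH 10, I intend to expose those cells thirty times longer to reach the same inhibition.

The millimolar dose matters here. That pH jump only halves this cysteine's modification rate, probably because the reaction is almost saturated. First measure the time constant τ with fresh 2 and 0.1 mM MTSEA at pH 7.4. If τ grows about twentyfold, ordinary scaling holds over that range at that pH. If it grows far less, try τ = a + b/C, where C is charged MTSEA concentration and the intercept a is free. Base exposures on that fit if it predicts a third concentration. Otherwise, work at doses where rate is proportional.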